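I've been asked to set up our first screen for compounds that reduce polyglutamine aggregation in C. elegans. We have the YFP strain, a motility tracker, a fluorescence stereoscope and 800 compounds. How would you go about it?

I would screen in 96-well liquid culture, score aggregates on the stereoscope, and save motility for confirmation. Assuming you have muscle Q35::YFP, first run a time course and choose a day when counts are about half maximal, often four to five days after L1. Q40 aggregates earlier.

- Dispense about 15 synchronised L1 larvae per well in 100 µL S medium with OP50 at 20°C. Killed bacteria reduce compound metabolism, provided the worms develop normally.
- Add compounds at about 20 µM, keeping DMSO at or below 0.5%. If progeny interfere, add around 50 µM FUdR at L4, but confirm hits without it because it affects proteostasis.
- Fill edge wells with buffer and include eight vehicle wells per plate, giving about 17 plates per replicate. Pilot 17-AAG as a positive control.
- Run two independent replicates in staggered batches. Immobilise with levamisole, photograph at fixed settings, and count foci blind, treating the well as the replicate.

Retest compounds that reduce counts by roughly 30% in both runs, using fresh stocks and a dose series. Record body length, because delayed development is the easiest way to get fewer aggregates. Then check YFP levels by western blot to exclude reduced expression, and test for motility rescue.

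If imaging in wells is poor, transfer worms to agar pads for scoring.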